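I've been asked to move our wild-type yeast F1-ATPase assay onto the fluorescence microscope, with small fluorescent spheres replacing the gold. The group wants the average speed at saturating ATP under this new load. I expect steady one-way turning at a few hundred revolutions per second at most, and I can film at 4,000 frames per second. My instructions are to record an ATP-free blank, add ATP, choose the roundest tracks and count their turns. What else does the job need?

I need to know whether round tracks speak for the rest. When this enzyme carries 60 nm gold, choosing circles by eye and timing angles puts maximum speed roughly a fifth below the power-spectrum result. Fluorescent spheres might behave differently, but if they share the gap, I could mistake it for an effect of load.

Counting turns on fuzzy tracks won't help, since noise crossing the center loses revolutions. I'll compute two-sided spectra of x + iy for all single, correctly tracked spheres. With forward power F and reverse power R, I'll start by requiring sum(F − R)/sum(F + R) to reach 0.15 overall and 0.2 during spinning, leaving out slow drift and tuning against the blank. The center of a Gaussian fitted to F − R is the speed.

Then I have two comparisons, each needing enough spheres to reveal a 20% difference. First, do turn counts and spectra agree on my round tracks, once those straying near the center are excluded? If they don't, I'll inspect crossings, pauses and frame rate. Second, are my picks spectrally slower than the remaining rotors?

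Slower picks mean I switch to spectra. With no difference in either comparison, I follow my original instructions.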